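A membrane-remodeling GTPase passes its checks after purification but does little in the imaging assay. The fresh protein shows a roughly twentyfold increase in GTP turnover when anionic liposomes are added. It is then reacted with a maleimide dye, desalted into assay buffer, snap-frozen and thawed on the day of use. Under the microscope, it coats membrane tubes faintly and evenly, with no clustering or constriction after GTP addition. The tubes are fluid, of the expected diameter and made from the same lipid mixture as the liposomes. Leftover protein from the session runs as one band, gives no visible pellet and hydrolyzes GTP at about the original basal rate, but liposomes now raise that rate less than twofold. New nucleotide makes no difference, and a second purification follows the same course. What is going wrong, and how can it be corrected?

Most likely, the maleimide labeling is blocking self-assembly, through modification of an important cysteine or the dye itself. On Drp1, even one Alexa 488 per monomer can abolish lipid stimulation. Normal basal turnover shows that the catalytic site survives, while lost lipid stimulation points to defective assembly or weakened membrane binding. Freeze-thaw damage is next, followed by the desalting buffer, since your original check preceded all three steps.

Split a fresh prep into dye-labeled and mock-labeled portions, with matched solvent and desalting. Measure liposome-stimulated turnover before and after freezing each, alongside untreated protein. The step at which stimulation disappears identifies the cause.

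If it is the dye, use roughly equimolar maleimide for 15 to 30 minutes on ice and quench with DTT. Alternatively, try BODIPY-FL iodoacetamide (watch for aggregation), a terminal sortase tag or monomeric EGFP, which can also reduce activity. Results vary between labs, including which end tolerates GFP better, so test each probe alone for tube binding and stimulated turnover. Unlabeled protein, even from incomplete labeling, can hide an inactive probe. Mix a passing probe with unlabeled protein, starting at 1:1 and lowering its share if remodeling suffers. If none passes, use unlabeled protein and follow constriction through membrane fluorescence.

If freezing is responsible, use fresh protein or freeze small aliquots with 10% glycerol. If desalting alone does it, keep the protein in its purification buffer until the final dilution. From now on, check stimulated turnover on the aliquot you actually image, before adding unlabeled protein.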